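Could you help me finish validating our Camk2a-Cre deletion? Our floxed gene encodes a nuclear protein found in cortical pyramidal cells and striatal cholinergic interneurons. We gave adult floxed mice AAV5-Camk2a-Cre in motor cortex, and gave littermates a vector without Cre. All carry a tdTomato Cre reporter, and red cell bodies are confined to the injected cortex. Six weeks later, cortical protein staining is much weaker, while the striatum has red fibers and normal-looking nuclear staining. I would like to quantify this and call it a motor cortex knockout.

A quick measurement of total red fluorescence would wrongly score the striatum as recombined. Cortical neurons send axons there, and tdTomato fills them. Your reading of a motor cortex knockout is the appropriate one.

Unexpected striatal deletion is a concern when Cre is inherited through the BAC Camk2a-iCre transgene, which recombines in around 80% of striatal cholinergic interneurons. With a gene like yours, that could remove most positive striatal nuclei. Your Cre, however, was delivered locally to adult cortex, and the recombined cell bodies are all there. Striatal interneurons do not project to the injection site. You can proceed with standard validation of a viral knockout.

1. Map the red cell bodies through serial sections from each mouse and register their extent to an atlas. Apply the same placement criteria to every animal.
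2. Stain matched sections from both groups in one batch for your protein and the neuronal marker NeuN. Keep the imaging settings and detection threshold fixed.
3. With treatment concealed, count protein-positive neuronal nuclei per square millimeter in the injected area. Sample the same cortical layers in controls.
4. Average sections within each mouse, then calculate the fraction lost as 1 − (Cre group density ÷ control group density). Report an interval based on variation among mice.
5. Compare NeuN-positive cell density at the injection sites. Similar densities support loss of protein from surviving neurons, whereas a decrease calls for a look at injection damage or cell death.
6. Include a representative striatal image showing red fibers alongside retained nuclear staining as part of the anatomical record.

There is no reason to add a cholinergic correction or breed another cross. Describe the animals as having a deletion in the injected motor cortex, and state its measured extent and efficiency.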